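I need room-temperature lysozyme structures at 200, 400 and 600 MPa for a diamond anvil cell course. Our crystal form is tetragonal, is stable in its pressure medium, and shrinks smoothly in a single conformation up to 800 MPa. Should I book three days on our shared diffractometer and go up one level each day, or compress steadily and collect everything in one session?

Best answer: Pressures this high can make a crystal's history matter. Ras, for example, stops diffracting if pushed straight through its transition near 300 MPa, and is rested overnight near 200 MPa to get it across. The probable reason is that hurried molecules land in different conformations and spoil the lattice.

That explanation requires a second conformation to switch into, and your crystals keep the same one to well beyond your top pressure. With no transition to prepare for, the extra nights buy nothing. Book the single session, raise the pressure steadily to each level, and collect as soon as the gauge reading and cell dimensions are constant.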